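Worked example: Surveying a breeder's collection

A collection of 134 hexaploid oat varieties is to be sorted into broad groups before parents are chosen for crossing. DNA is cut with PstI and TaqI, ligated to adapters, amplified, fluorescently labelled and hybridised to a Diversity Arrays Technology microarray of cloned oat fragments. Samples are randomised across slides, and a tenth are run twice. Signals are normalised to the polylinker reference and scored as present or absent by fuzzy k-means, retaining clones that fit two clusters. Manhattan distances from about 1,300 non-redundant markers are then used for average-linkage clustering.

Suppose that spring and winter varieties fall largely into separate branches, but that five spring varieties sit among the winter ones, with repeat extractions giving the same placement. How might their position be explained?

The tree groups varieties by how many markers they share across the genome. Spring or winter habit, however, depends largely on a few loci governing vernalisation and flowering. The two types usually separate because breeders have mostly crossed within each pool. A breeder who crosses between pools can select for spring habit while retaining much of the winter parent's genome.

Could the placement instead come from the assay? PstI is sensitive to methylation, so a fragment can appear or disappear without a change in sequence. To move a variety into the other branch, though, methylation would have to switch many of the markers that distinguish the pools, and switch them consistently towards the winter pattern. Scattered changes among about 1,300 markers would mainly lengthen that variety's own branch. Slide effects are an equally poor explanation, because samples were randomised and fresh extractions gave the same placement.

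The clustering can therefore be read as real relatedness, and pedigrees should help to identify the parents responsible. For crossing, these five would probably bring more new variation to a typical spring variety than to their winter neighbours.

The most likely explanation is that the five varieties share substantial ancestry with the winter oats, through winter parents or common founders, while carrying the alleles that give spring habit.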